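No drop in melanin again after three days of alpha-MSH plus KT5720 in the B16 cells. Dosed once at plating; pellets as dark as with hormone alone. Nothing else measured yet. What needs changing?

Change the dosing first, since one addition of KT5720 probably won't hold PKA down for three days. Let cells attach overnight, pretreat for an hour at 1, 3 and 10 µM, then add a submaximal alpha-MSH dose, around 1 nM. Renew both daily, with matched DMSO and hormone-free controls.

Before committing three days, blot phospho-CREB after 20 to 30 minutes of hormone. If it doesn't fall, try fresh inhibitor or switch to PKI expression, which is more specific. If it falls but pigment persists, check MITF at four to six hours and tyrosinase at 48 for escape. The remaining PKA activity might also be enough for full pigmentation, so compare alpha-MSH dose curves with and without inhibitor before ruling PKA out.

Pellet color also hides partial effects. Dissolve pellets in 1 M NaOH at 80°C, read at 405 nm and normalize to protein. Read the medium too (use phenol red-free), since B16 cells release melanin.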